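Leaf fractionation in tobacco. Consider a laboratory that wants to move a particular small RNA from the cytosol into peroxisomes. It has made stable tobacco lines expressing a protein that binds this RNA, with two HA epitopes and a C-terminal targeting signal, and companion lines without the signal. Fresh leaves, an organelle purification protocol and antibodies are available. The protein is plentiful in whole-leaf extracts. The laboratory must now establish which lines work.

The HA epitopes on the carrier are what should catch the eye. Such a carrier can be plentiful in extract and deliver RNA efficiently while remaining almost invisible in purified peroxisomes, even to an antibody against the protein itself. Its level there reflects survival and retention as well as entry, so screening for enrichment can eliminate working lines.

Lines are therefore judged by their cargo. Purify peroxisomes from targeted and untargeted plants side by side, and extract RNA and protein from each preparation. Confirm that the small RNA is present in both total extracts and that a marker such as hydroxypyruvate reductase is recovered comparably. A line passes when the RNA reaches the peroxisomal fraction only with the signal, across biological replicates.

Detect carrier and marker on separate blots. Use a loading series to choose a larger peroxisomal load for the carrier, and state the difference. If neither cargo nor carrier appears, import is unproven, and the C-terminus may be buried. This guidance rests on limited Arabidopsis work, so each tobacco construct needs its own test.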